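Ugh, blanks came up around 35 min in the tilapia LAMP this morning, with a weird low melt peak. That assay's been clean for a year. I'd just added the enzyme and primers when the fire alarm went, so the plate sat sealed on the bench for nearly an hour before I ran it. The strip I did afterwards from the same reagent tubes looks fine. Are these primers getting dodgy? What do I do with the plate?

Your primers are almost certainly fine, and the hour on the bench is the likely culprit. Bst polymerase has some activity at room temperature, where primers can pair loosely and be extended into junk that amplifies once heated. Even warm-start versions may not fully prevent that over a long wait. The low melt peak fits primer artefacts, and your clean strip from the same tubes argues strongly against bad reagents. Carryover would normally melt at the same temperature as your real product.

Treat the plate as invalid and rerun the samples. Early positives with the right melt are probably real, but every well had the same wait, and background can both mimic a weak positive and compete with one. Save the curves and melts, note the fire alarm in the run record, then bag the plate and discard it sealed. Don't open it for a gel or autoclave it near your work area, since spreading product could give you a lasting problem. If any sample is irreplaceable and has no extract left, record its result as provisional.

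For the repeat, use the same reagents and your usual conditions. Set up on ice or a cold block, add enzyme last, and get the plate straight into the instrument. Scatter four to eight blanks across it, since one strip could miss an occasional false positive. If those stay flat and the positive control comes up at its usual time, carry on as normal.

Should the low peak return despite a prompt setup, make fresh working primer mix from your stocks, then try fresh master mix, and only reorder primers if it persists. If blanks instead show the true product's melt, replace the water and working aliquots and clean the bench and pipettes for carryover.

Keeping the plate on a cold block throughout setup is cheap insurance, because next time the alarm goes you can simply walk away from it.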